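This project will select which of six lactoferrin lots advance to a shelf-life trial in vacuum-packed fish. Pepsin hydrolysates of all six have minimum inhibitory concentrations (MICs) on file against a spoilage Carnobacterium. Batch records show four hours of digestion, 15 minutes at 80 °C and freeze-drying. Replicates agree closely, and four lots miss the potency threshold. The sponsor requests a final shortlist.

No lot will be excluded on its archived MIC. Thermal inactivation of pepsin can weaken lactoferrin hydrolysates approximately twentyfold, enough to disqualify a useful lot despite close replicates. The stability of lactoferricin does not validate this step, because activity may reside in other components.

Each lot will provide three independent digests, checked by SDS-PAGE. Half of each will be heated, and half gradually titrated with 1 M NaOH to a stable pH of 8.0. The halves will be matched for pH and salt and dried without fractionation.

The primary outcome will be the unheated MIC, defined as the lowest starting-protein concentration giving at least 50% inhibition. Controls will comprise intact lactoferrin and a salt-matched enzyme blank.

Heated-to-unheated MIC ratios consistently at or above four will be taken to suggest processing loss. Twofold differences will count as assay variation. Because evidence across species is sparse, archived values will receive no numerical correction.

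Lots passing on the primary outcome will advance to confirmation in fish under the intended processing conditions.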